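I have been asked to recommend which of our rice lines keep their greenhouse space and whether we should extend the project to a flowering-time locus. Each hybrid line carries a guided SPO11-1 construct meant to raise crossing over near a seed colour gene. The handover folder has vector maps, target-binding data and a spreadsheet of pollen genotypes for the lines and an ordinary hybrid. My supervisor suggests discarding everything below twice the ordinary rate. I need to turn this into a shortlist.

Before discarding anything, I need the assay's false recombinant rate. I will rerun the lines and the ordinary hybrid beside combined pollen from the two parents, which contains no true recombinants. If errors make up about half of the control's calls, a real tripling will look like a doubling, and our cutoff could eliminate a useful line.

For each line I will compute (L − P)/(H − P), where L, H and P are recombinants per genotyped nucleus in the line, ordinary hybrid and parental sample. I will list L/H beside it and propagate all three sampling errors.

The vector maps matter just as much. Only fusions retaining the SPO11-1 introns deserve priority, because the cDNA form may not even support fertility in rice. I also want evidence that our construct, intact in anthers, rescues a spo11-1 null where dCas9 alone cannot. Binding data do not show that.

Other groups have had uneven results, and success may depend on the locus. I will recommend expansion only as a pilot, after checking that heterozygous progeny repeat the increase.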